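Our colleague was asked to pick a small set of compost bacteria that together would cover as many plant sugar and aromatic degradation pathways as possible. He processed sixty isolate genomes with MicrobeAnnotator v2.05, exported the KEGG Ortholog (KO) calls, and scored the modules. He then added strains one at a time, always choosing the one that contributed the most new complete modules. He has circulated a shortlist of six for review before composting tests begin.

Most people would first tighten this analysis by keeping only KOfam-derived calls, perhaps with an e-value filter. Neither is enough. Certain KOfam profiles rest on too few sequences to have a bit score threshold, and this MicrobeAnnotator version treats any match to them as an annotation. Those calls carry the KOfam label, and an e-value filter can still pass relatives with different functions. Because his selection rewards additional modules, one false call could earn a strain its place.

The essential correction is to list all KOs lacking a numeric threshold in the metadata of the release he used, and erase them from all sixty genomes. If a degradation pathway requires one, he should score that profile against its founding sequences and allow back only hits equaling or exceeding the lowest score. Anvi'o provides this through its stray-KO option. Modules that depend on KOs he cannot rescore should be recorded as unassessed and excluded from the ranking.

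Hits to the other profiles stay if they satisfy their thresholds. Stopping there would penalize isolates from poorly studied families, so he should also retrieve or regenerate the unfiltered search output. For each protein left without a KO, a hit qualifies if its e-value is at most 1e-5 and its bit score is at least 0.5 times the threshold. The protein gains a KO only when all qualifying hits agree. If he uses anvi'o, he should specify that fraction himself.

He can then rebuild the module scores, giving each protein its accepted hit with the smallest e-value, and repeat the selection. He should compare scores before and after each correction, and trace short modules that are surprisingly complete across unrelated families back to their hits.

Any gene that decides a strain's inclusion deserves a look at its alignment to references, its domains and its neighbors. The relaxed cutoffs are not known to be optimal and cannot establish substrate specificity, so growth on the relevant compounds is a sensible final check.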